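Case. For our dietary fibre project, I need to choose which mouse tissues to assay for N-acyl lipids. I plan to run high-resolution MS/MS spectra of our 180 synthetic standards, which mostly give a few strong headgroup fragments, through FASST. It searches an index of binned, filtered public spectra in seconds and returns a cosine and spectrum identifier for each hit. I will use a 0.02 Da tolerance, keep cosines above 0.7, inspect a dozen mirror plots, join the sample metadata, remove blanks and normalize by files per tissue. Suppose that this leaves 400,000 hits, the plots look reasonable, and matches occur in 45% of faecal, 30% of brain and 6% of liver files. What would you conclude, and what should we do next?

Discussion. A file counts as positive when at least one of its spectra, after binning and filtering, scores above 0.7 against a standard. Reading 30% as prevalence in brain requires that this score reflect the spectrum actually acquired, and that the spectrum reflect the lipid.

Unequal numbers of files are handled by normalization, and removing blanks deals with some background. Differences in extraction and acquisition could distort the percentages, but would still leave true detections useful for nominating tissues. Isomers sharing a headgroup limit structural detail, though they would often belong to the same lipid class.

The step from acquired spectrum to indexed spectrum is more troubling. These standards give only a few strong fragments, so much of the evidence against a wrong match lies in the additional peaks that the candidate contains. Filtering can discard those peaks, and binning can merge distinct ones. An unrelated or mixed spectrum may then score highly because its contradictory evidence has been removed. The returned cosine describes the processed copy, and the original might score far lower.

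Such errors need not fall evenly across tissues. Faeces is chemically crowded and brain is rich in lipids, so both offer many opportunities for a coincident precursor and a common small fragment. False matches could produce this very ranking. A dozen reasonable mirror plots cannot vouch for 400,000 hits across 180 compounds and several tissues, and if they display the filtered peaks, they share the blind spot. Raising the threshold would not reliably help either, since a stripped spectrum can score almost perfectly.

Inflation is a substantial risk, although its extent cannot be inferred from these totals. The spectrum identifiers make it testable without using any mice.

For now, the percentages describe candidate matches and justify neither choosing brain nor dropping liver. The next step is to retrieve the original, unfiltered spectra by identifier, recompute each cosine against its standard with unmatched peaks included, and rebuild the tissue table from the hits that still pass. Tissues for the assay should be chosen from that table.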